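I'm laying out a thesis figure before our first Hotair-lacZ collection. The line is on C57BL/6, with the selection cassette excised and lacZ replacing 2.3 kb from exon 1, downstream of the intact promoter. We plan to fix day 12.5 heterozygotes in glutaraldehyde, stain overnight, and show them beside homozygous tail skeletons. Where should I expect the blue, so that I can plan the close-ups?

Before you plan panels, look at how much of the gene your reporter displaces. Keeping a promoter doesn't guarantee normal expression, because a gene's first exon and intron can carry regulatory or splicing signals. A deletion large enough to make a convincing null may therefore also disable the marker put in its place.

Yours is the near-complete Hotair replacement, and that design fails to report, so expect little or no specific blue. The faithful tail bud and genital tubercle pattern belongs to a different allele, a 0.43 kb replacement starting in exon 2. Missing internal signals are a plausible reason for the difference, but an untested one. Both alleles give the same tail vertebra transformation, so your skeletons could look just right while your embryos falsely suggest that the gene is off.

Check which allele produced any image you are using as a model. Then stain about five day 12.5 heterozygotes for up to 24 hours, alongside wild-type littermates and a proven lacZ line, allowing "no specific staining" as an outcome. Probe stage-matched wild types for Hotair RNA too. If the RNA is there and only the proven line turns blue, make your expression panels by in situ hybridization or with the exon 2 allele, and keep your present line for the skeletons.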